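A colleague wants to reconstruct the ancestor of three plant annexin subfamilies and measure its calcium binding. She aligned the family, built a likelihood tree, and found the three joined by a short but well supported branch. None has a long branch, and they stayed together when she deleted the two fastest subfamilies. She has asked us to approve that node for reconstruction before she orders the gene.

Slowly evolving proteins resemble each other through retained ancestral residues, whether or not they are closest relatives. When faster relatives attract each other, the slow ones are left together, so her node may represent an ancestor that never existed. Deleting two extremes leaves moderately fast lineages that can have the same effect.

Before ordering, she should rank divergence independently of her tree. One measure is each sequence's unique substitutions at nearly invariant columns. For another, she should generate 100 random sequences of alignment length and average composition, add each separately, and record its parsimony attachment using 20 random addition orders. These tend to join divergent branches. She should remove sequences or groups attracting at least 5%, a heuristic cutoff, and repeat for about four rounds, comparing ranks as taxa dwindle. Both measures should then be repeated with each remaining lineage's slowest member.

If her three subfamilies consistently rank slowest, the node is indistinguishable from artifact, though possibly real. She should then seek shared indels or introns, or reconstruct ancestors under each plausible topology.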